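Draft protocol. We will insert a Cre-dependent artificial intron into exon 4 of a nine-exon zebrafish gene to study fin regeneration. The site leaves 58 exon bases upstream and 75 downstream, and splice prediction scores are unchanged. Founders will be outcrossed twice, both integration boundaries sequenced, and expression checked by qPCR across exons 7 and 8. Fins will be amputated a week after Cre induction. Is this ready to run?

Comments. The knockout relies on stop signals lying just behind a functional splice donor. Anything in that position can be cut out of the RNA if the donor finds an acceptor farther on.

Exon 5 supplies one. Splicing to it would remove the stops and 75 coding bases, leaving a possibly functional protein, and normal regrowth could wrongly suggest that the gene is dispensable. The planned qPCR cannot distinguish that message from an intact one. In mice, an affected allele can skip partly before Cre and almost wholly afterwards. Results are mixed across labs and the frequency is unknown, so treat this as a possibility to test in fish. Make these changes first.

1. Move the site so that the downstream portion isn't divisible by three, and confirm that its loss creates an early stop. Prediction scores can miss this event.
2. Amplify cDNA from exon 3 to exons 5 and 6 in wild-type, unrecombined and recombined fish. Sequence even faint bands.
3. Add qPCR joining the downstream portion to exon 5. A lower percentage of wild type than at exons 7 and 8 supports skipping.
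4. Include wild-type and Cre-negative fish in the amputations.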